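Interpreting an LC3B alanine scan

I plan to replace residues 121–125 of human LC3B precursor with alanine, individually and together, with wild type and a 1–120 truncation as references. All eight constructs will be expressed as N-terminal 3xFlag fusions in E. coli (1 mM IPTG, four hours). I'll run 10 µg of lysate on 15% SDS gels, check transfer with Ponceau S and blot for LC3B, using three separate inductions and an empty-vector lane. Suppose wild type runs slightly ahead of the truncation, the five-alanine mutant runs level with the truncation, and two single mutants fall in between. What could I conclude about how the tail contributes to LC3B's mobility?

Your longer protein would be running faster, so the first thing to consider is whether wild type has been clipped. E. coli lacks ATG4, and cleavage after Gly120 would in any case make it run level with the truncation. A bacterial protease would have to cut further in, and partial protection by single substitutions should give doublets rather than intermediate bands. That makes proteolysis unlikely.

The acidic 3xFlag tag also affects migration, but it is identical in all eight constructs and sits at the opposite end of a denatured chain. It may change the size of the gaps, but to create this order it would have to respond to individual tail residues in SDS, which is improbable.

You could therefore conclude that the MKLSV tail speeds LC3B's migration in a sequence-dependent way, more than offsetting its roughly 0.6 kDa of added mass. Five alanines cannot substitute, so length alone doesn't explain it. The two positions with intermediate mutants each contribute, and neither substitution alone abolishes the effect. If the other three run with wild type, those side chains are individually dispensable at this resolution. Altered SDS binding or conformation of the protein–SDS complex could explain the shift, though the gel won't distinguish them.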